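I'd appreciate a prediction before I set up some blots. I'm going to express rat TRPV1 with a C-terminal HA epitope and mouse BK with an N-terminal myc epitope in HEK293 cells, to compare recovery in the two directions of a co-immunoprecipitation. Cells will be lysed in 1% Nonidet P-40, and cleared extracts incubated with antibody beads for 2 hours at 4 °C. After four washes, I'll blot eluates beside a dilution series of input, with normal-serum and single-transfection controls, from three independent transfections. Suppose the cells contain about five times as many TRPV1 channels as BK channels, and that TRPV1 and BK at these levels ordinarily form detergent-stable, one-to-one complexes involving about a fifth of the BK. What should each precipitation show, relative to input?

Let's draw 100 BK channels and 500 TRPV1 channels. A fifth of the BK is paired, so we have 20 complexes, 80 free BK and 480 free TRPV1. Now we follow one complex from the cell to the gel.

First its subunits fold and assemble with their tags attached. Could those tags disturb the partnership? Both are only about ten residues long, with myc on BK's extracellular N-terminus and HA at the end of TRPV1's cytoplasmic tail, away from the pores. To change our prediction, they would have to substantially impair assembly or cover the binding surface. That is unlikely for short terminal epitopes, and a modest gating shift would hardly matter to a binding measurement.

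Next the membrane dissolves. Our complex loses its voltage and most of its lipids, is diluted, and spends two cold hours with the beads before four washes. A weak pair could separate here, but ours is detergent-stable, so we expect most to survive. Both tags are now exposed to antibody, whichever side of the membrane they started on.

At the bead, our complex competes with free channels, particularly on anti-HA, where only one TRPV1 in 25 carries BK. Limited capacity would lower bait and partner recovery together, so we can correct for it by reading both against their own input dilutions.

We should therefore see co-precipitation in both directions, with roughly a fivefold difference relative to input. With complete bait capture, anti-HA should recover about 20% of input BK, while anti-myc should recover about 4% of input TRPV1. At 50% capture, those become 10% and 2%. Normal-serum and single-transfection controls should show essentially no co-precipitated partner. We should extend the input series down to about 0.5% to bracket the smaller recovery. The asymmetry is just the same 20 complexes divided by different totals.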